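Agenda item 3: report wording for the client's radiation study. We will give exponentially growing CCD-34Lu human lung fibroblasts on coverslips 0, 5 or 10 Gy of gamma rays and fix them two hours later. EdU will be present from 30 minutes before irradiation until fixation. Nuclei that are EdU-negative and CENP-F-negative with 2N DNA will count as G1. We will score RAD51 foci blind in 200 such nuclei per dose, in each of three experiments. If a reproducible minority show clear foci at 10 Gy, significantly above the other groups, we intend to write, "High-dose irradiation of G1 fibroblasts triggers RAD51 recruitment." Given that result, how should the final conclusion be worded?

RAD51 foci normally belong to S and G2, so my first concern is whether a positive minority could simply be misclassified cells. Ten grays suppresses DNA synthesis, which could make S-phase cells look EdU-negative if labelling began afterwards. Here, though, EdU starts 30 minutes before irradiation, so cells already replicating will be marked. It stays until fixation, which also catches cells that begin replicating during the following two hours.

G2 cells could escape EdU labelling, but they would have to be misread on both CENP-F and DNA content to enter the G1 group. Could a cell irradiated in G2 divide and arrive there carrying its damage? What if the checkpoint stopped nearly all of them, but missed those at the very end of G2 or already in mitosis? Mitosis takes about an hour, so they could finish before fixation. Having replicated hours earlier, they would contain no EdU, and each would leave two CENP-F-negative, 2N daughters with damaged chromosomes. I would score both as G1, correctly, and still be wrong about when they were irradiated.

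Their rarity is no reassurance when the result is itself a minority. Every exponentially growing culture contains such cells, so the effect would reproduce, and heavier damage could make their foci clearer at 10 Gy. Blind scoring would count them just as faithfully. I can't tell from these markers whether they account for a few of the positives or all of them.

I would therefore write: “After 10 Gy, a minority of fibroblasts in G1 at fixation showed RAD51 foci, which may reflect damage carried through division from G2/M.” The stronger sentence should wait for a parallel culture in which mitosis is blocked from before irradiation until fixation.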